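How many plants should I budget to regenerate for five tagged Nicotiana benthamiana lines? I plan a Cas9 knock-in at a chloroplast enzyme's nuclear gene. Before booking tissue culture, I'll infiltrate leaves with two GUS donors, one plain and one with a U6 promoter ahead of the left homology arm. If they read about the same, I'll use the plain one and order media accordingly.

**Best answer:** Add a third donor with U6 at the right end before you budget anything. In infiltrated N. benthamiana leaves, right-end U6 raises knock-in signal about fourfold, while left-end U6 gives no detectable gain. That difference is established at NbPGK, so treat the right end as the favorite at your gene and keep both.

A tie between your two donors would steer you to the promoterless one, which can leave you with no stable lines under ordinary Cas9, although that rests on small counts.

Face left U6 forward and right U6 in reverse, and put all three donors in the same Cas9 and guide vector. Infiltrate each with and without nuclease, measure GUS after two days, and compare nuclease-dependent signal with the promoterless donor across three independent experiments.

Expect the right end to win. If it does, flank that donor with piggyBac terminal repeats and use vCas9 with integration-defective piggyBac (R372A/K375A/D450N) fused to its C-terminus. This gives roughly one knock-in per ten regenerated plants. Five lines would take about fifty on average, so budget eighty and sequence both junctions.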